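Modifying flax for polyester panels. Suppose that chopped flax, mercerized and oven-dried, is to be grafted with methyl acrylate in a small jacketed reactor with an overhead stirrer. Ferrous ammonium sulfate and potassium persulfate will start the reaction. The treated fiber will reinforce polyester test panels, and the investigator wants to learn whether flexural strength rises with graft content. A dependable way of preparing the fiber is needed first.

Begin a day before the reaction by putting the fiber in water. Charging the reactor with dry fiber looks efficient, but it can leave almost no graft to study. Dried, mercerized citrus peel cellulose gains only about 2% that way, compared with over 80% after a 24 h stirred soak. Swelling may be responsible, or perhaps just better wetting. Whether flax responds similarly has to be found out, starting from the citrus procedure.

1. Stir 0.5 g of fiber slowly in 100 mL of water for 24 h at room temperature.
2. Bring that suspension to 40 °C, add the two salts in equimolar amounts and stir for 10–15 min. The best dose is not settled, so begin with a few millimolar of each and adjust.
3. Working in a fume hood, slowly add distilled methyl acrylate to 0.24 mol/L.
4. Hold at 55 °C for 120 min, in air under a condenser.
5. Wash with water, remove homopolymer by 72 h of Soxhlet extraction with acetone, and dry to constant mass.
6. Calculate percentage gain as 100 × (final dry mass − initial dry mass) / initial dry mass.

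Keep these conditions when adapting the reactor. Even soaked citrus fiber gains only about 10% or less if the reaction runs at 45 °C, lasts one hour or receives half the persulfate. Changing the water to 50 or 125 mL also cuts grafting sharply. Nitrogen and degassing do not improve the soaked citrus preparation, and halving its iron lowers the gain, so attend to the soak before suspecting oxygen or iron.

Once the flax grafts well, take four portions of one dried batch. Soak two for the full day, disperse two thoroughly just before reaction, and graft and extract them alike. Make the panel fiber with the 24 h soak unless the freshly dispersed pair gains about as much.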